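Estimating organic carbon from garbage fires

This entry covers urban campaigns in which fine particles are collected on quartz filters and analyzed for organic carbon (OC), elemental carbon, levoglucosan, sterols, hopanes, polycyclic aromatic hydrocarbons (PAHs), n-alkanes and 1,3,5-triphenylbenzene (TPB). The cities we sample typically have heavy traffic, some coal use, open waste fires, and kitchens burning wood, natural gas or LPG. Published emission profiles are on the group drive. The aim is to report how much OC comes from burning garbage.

The usual chemical mass balance omits gas and trusts TPB to fix garbage burning. But TPB is only one weighted constraint, so garbage can absorb the PAHs that gas emitted.

1. Include gas wherever it is burned, substituting natural gas for LPG if necessary. Omitting a source worth 1–2% of OC can raise garbage by roughly half.
2. Judge small sources by their share of each marker: marker-to-OC ratio times source OC, divided by measured concentration. Little carbon can carry much PAH.
3. Fit TPB with PAHs and odd and even alkanes. Inspect the modified pseudo-inverse normalized matrix, which reveals what actually drives garbage.
4. Rerun with only gas removed and compare every source. Evidence for the shift's size is thin, so measure your own.
5. Choose using local fuels and marker residuals alongside R² and χ², since those statistics may barely move. Overpredicted TPB suggests inflated garbage, and lower unapportioned OC does not establish improvement.
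6. Swap garbage and biomass profiles individually, because both affect the answer. Report the base estimate with its range.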